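At 30 frames a second, a neuron is sampled every 33 milliseconds. I read that a faster calcium indicator can peak between frames, and probably also builds up less signal during bursts. Judged by its predecessor's amplitudes, healthy mice look impaired. What I take from this is that an expected value describes the molecule it came from.

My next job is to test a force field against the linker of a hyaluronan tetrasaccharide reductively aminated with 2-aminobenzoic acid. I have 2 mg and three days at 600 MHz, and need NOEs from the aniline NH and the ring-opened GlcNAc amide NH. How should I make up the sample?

I would normally choose the pH from generic exchange rates, but those are my old indicator, and this linker is the new one. They suggest pH 7.5 to 8, with the amide gone above 9, so I could end up testing the force field against needlessly few NOEs.

The reported optimum is actually 9.4, probably because the aniline still exchanges by protonation in mild alkali while the amide tolerates extra base. I'll record 1D spectra in 95% H2O and 5% D2O from pH 6 to 10, closely spaced above 8.5, and run the NOESY where the weaker NH is best. Before comparing it with a neutral simulation, I'll check that proton and carbon shifts match those at pH 6.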